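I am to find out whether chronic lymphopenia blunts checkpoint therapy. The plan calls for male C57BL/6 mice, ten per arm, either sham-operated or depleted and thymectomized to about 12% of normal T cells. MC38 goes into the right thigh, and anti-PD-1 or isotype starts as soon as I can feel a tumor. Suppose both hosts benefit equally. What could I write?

I would have compared a strong system and a weak one at a single, low level of difficulty. If both clear a low bar, I learn that each has enough for that bar, and nothing about how much higher either could go. My bar is a tiny immunogenic tumor, and 12% of a working T-cell pool may clear it. Writing "lymphopenia does not impair blockade" could bury a real defect. I could claim only that early tumors still respond.

So anti-PD-1 alone can miss severe lymphopenia. Can I just start later? Perhaps, but larger MC38 tumors respond in some laboratories and fail to in others, for untested reasons. If my shams gain nothing, there is no benefit for lymphopenia to remove.

I will pilot several sizes in both hosts, including 100–200 mm³. If none separates them, I will give all four arms 12 Gy locally and 4 mg/kg cisplatin at 100–150 mm³, with 10 mg/kg antibody or isotype 2, 5 and 8 days later. That can leave only shams responding, probably because T-cell expansion in draining nodes becomes limiting. The evidence is slim, so I will verify the sham benefit, test the host × treatment × time interaction, and report every setting I try.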